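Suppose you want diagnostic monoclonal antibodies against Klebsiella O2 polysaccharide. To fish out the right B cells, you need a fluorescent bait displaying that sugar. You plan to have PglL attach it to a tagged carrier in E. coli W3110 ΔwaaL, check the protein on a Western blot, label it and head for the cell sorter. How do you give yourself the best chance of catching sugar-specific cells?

Make sure your bait actually carries sugar. This host's leftover wbbH-wbbL genes look harmless, yet they suppress O2 transfer by PglL. Nine tenths of your bait could be bare, and deleting them can reverse that proportion.

Some other systems need only the waaL deletion, so measure first. Blot induced lysate for the tag, unsaturated, beside a no-PglL control, and divide the upper ladder by all carrier signal. If it's mostly ladder, carry on. If there's little, confirm O2 synthesis, knock out wbbH-wbbL, compare conversion and yield with the parent, and make bait in the winner.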